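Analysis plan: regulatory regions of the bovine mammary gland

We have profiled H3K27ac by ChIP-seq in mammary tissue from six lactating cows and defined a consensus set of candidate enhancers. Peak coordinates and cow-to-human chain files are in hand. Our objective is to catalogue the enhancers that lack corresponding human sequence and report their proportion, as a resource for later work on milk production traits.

An enhancer will enter the catalogue only if it fails two tests on matched assemblies: liftOver with minMatch 0.1, and alignment of at least one base to a human base in Ensembl EPO. Chains alone would inflate the catalogue, because they omit regions that an independently constructed alignment recovers. We will apply both tests to every enhancer, since equal mapping rates need not involve the same regions. The size of the correction is uncertain for cattle, so we will report how many enhancers pass both tests, each alone, and neither.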